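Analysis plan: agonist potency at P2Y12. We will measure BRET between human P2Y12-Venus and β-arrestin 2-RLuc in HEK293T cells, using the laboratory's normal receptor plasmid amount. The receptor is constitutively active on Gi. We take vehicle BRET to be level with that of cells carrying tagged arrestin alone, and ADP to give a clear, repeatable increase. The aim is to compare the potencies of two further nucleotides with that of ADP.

Keep the normal receptor amount and run the concentration series. Reducing the plasmid is called for when arrestin recruited in advance raises the baseline and hides the agonist response, as happens with highly expressed P2Y1. Here the baseline matches arrestin alone and ADP responds well. Constitutive Gi activity is not enough to predict masking, and gives no reason to change the transfection. We will subtract vehicle BRET from each ligand reading, fit a curve for each independent transfection, and report each nucleotide's EC50 relative to ADP on the same plate.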